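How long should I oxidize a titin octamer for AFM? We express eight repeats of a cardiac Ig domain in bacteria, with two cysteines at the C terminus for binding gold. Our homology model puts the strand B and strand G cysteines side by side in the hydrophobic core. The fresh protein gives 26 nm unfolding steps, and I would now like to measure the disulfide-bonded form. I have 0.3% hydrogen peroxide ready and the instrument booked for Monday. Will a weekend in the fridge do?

Best answer: Add copper, because core cysteines can remain mostly reduced after days in peroxide, however close together they are. With no reductant or EDTA present, incubate overnight in 1 mM CuCl₂ plus your 0.3% peroxide. Try both the fridge and the bench, since some domains may need warmth. Next, give the protein 20 mM TCEP on ice for 30–60 minutes, which frees the gold-binding cysteines but spares well-buried bonds, and gel-filter it. This recipe rests on only a few titin constructs, so check that steps near 6 nm have largely replaced your 26 nm steps.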